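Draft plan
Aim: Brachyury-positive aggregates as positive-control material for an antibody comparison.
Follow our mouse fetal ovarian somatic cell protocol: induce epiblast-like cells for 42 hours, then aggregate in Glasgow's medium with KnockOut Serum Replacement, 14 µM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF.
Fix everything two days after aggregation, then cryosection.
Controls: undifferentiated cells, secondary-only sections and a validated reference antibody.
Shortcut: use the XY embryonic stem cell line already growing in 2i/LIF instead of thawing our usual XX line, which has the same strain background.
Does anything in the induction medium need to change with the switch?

The two lines share a strain background, so the main difference to think through is their sex chromosomes, and where in this protocol those could matter. Your medium was designed to lead towards ovarian somatic cells, and if you were following it that far, a Y chromosome would deserve attention because Sry can redirect supporting cells towards a testis fate. But you are fixing two days after aggregation, when the cells resemble primitive streak or nascent mesoderm. That is well before gonadal sex determination, and Brachyury is induced by Wnt signalling in both sexes.

There is an earlier difference too. XX embryonic stem cells carry two active X chromosomes and tend to leave naive pluripotency more slowly, so the XY cells could be slightly further along after 42 hours. That still falls within the usual window of about two days for making epiblast-like cells from male lines. Since Brachyury expression is transient, a shift in timing could alter the fraction of positive cells at fixation, but 14 µM CHIR99021 with BMP4 is a strong push towards that state, and a modest shift is unlikely to leave you without signal. Individual lines also vary in their response to CHIR, which would matter if you were optimising yield. Here you only need clearly positive nuclei, and some negative neighbours would help you judge specificity.

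Nor does the starting culture introduce an obvious mismatch, since 2i/LIF is the standard starting condition for this induction. The aggregates may differ from one another, or between centre and edge, but cryosectioning gives you neighbouring sections of the same material for each antibody. Your validated reference will show whether Brachyury is present, so a poor induction could not be mistaken for a poor antibody, while the undifferentiated cells and secondary-only sections cover background. A separate pilot would take about as long as the experiment and tell you the same thing.

Go ahead with the XY line you have growing, and leave the induction medium and timing as written.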